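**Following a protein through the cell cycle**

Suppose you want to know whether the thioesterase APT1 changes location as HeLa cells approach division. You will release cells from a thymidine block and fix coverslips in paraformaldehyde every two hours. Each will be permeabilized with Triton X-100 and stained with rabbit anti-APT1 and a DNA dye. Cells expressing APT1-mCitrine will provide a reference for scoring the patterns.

Settle the staining method before collecting the series. Bench experience suggests that Triton staining misses endogenous APT1, so you could spend the whole experiment scoring background. In fixed HeLa cells, antigen retrieval with SDS and heat reveals mainly mitochondrial staining. The proposed reference would also mislead you, because a C-terminal mCitrine tag sends overexpressed APT1 to the Golgi and plasma membrane.

Since laboratories differ in what they find, begin with control and APT1-depleted cells, fixed and quenched together. Give half of each group 5 minutes in 0.1% Triton. Incubate the rest for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, trying room temperature, and then heat them, submerged, at 95°C for 5 minutes. Wash, block overnight in 0.5% BSA in PBS, and stain for APT1 alongside mouse anti-TOM20 to mark mitochondria.

Only signal lost on depletion counts as APT1. Keep Triton if it gives such signal, and adopt retrieval if retrieval alone does. Then process every time point by the chosen method and score location against TOM20.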